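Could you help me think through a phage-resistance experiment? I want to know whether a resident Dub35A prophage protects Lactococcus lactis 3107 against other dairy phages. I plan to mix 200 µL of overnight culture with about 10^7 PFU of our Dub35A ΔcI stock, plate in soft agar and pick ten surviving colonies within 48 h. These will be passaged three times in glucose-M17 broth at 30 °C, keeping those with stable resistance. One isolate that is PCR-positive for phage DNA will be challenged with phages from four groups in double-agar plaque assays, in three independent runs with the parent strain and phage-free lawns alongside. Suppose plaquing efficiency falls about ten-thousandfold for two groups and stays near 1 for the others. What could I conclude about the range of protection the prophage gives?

I'll follow the phage genome from the stock. It enters a cell, but without cI it cannot make the repressor that shuts down lytic growth. That cell bursts, so I have no normal route to a stable prophage. Could a resident host repressor substitute? It would need matching operator specificity, and should then make the parent immune already.

What gets left on the plate? Roughly 10^8 cells face an amplifying lytic phage, which selects pre-existing resistant mutants, most likely with altered cell-wall polysaccharide receptors. These stay resistant through passage and can resist several phage groups while remaining sensitive to others.

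The PCR signal could come from the abundant phage and lysed-cell DNA picked with the colony. Three broth passages need not remove it, especially if sensitive cells keep propagating phage. Clean phage-free lawns would not establish lysogeny either.

So I could conclude nothing about prophage protection. The ten-thousandfold drops would most likely describe a host receptor mutant. I would remake lysogens with cI-intact Dub35A, streak-purify several, and confirm both integration junctions and inducibility. Then I would repeat the panel, checking adsorption and whether curing the prophage restores sensitivity.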